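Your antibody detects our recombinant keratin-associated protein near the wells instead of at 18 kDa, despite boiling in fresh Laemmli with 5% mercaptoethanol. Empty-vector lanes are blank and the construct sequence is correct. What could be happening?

Your protein is most likely still aggregated. Keratin-associated proteins are so rich in cysteine that they can resist Laemmli or crosslink again during the run. I'd consider these causes, in order:

1. Disulfides are surviving or reforming. Even 5% mercaptoethanol may reduce such a protein only partly, and one remaining crosslink keeps a subunit in an oligomer. Solubilize in fresh 8 M urea, 2% SDS, 100 mM Tris pH 8.5 and 50 mM DTT for an hour at 37°C. Cap the thiols with 120 mM iodoacetamide for 30 minutes at room temperature in the dark, then quench with DTT.
2. Boiling is driving aggregation. Load without further heating, especially with urea present, since it carbamylates proteins when hot.
3. Insoluble material is trapping the protein. Sonicate, spin at 16,000 g for ten minutes and load a quarter as much, checking the pellet too.

To distinguish these, split fresh material into boiled Laemmli, Laemmli at 37°C, urea/DTT, and urea/DTT followed by iodoacetamide. Transfer with the stacking gel attached. Rescue at 37°C implicates heat, rescue by urea/DTT suggests incomplete solubilization or reduction, and rescue only after alkylation points to reoxidation. Include identically boiled aliquots with 10 and 30% mercaptoethanol: if monomer rises with dose, 5% was too little.

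If nothing moves, extract overnight at room temperature with 2 M thiourea added, or dot blot if you only need expression levels. Alkylation can mask a cysteine-containing epitope, so try a tag antibody, if available, should the signal vanish. The recovered monomer may also run somewhat away from 18 kDa.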